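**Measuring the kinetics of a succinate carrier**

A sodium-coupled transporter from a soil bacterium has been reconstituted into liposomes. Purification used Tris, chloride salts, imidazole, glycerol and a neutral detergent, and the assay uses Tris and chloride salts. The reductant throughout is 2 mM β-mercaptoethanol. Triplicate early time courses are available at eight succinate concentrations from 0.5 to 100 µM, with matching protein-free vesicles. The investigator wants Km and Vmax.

A buffer can distort such measurements when an abundant ingredient shares the substrate's binding groups. Millimolar TCEP, with its three carboxylates, can suppress dicarboxylate uptake in this way despite its bulk. Here the reductant is β-mercaptoethanol, which has no carboxylate, and no other additive offers a pair of acidic groups. The ordinary analysis applies, with no change of buffer.

Subtract the protein-free counts at each concentration and time. Convert the remainder to moles using the specific radioactivity of succinate, take the slope over the linear interval, and divide by the amount of reconstituted protein.

Fit these initial rates to v = Vmax·S/(Km + S) by nonlinear regression, where S is the succinate concentration. Inspect the residuals and confirm that the concentrations extend well to either side of the fitted Km. If the curve has not begun to level off, extend the range. Report both constants with confidence intervals, together with the temperature, pH and sodium gradient under which they apply.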